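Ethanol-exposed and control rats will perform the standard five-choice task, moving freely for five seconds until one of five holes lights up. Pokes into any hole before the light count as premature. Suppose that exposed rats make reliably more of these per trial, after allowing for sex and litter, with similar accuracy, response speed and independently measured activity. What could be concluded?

Model answer: The score records only finished actions, and measures with an extra requirement can miss real cases. Protein-neighbour mapping by BioID, for instance, can overlook a nearby protein that accepts its chemical label poorly.

In tasks with a required hold, counting only arrivals discards measurable false starts, in which the rat leaves its post and returns, and this can hide a group difference. These rats, however, have no position to hold, so there is no withdrawal to score. Premature pokes are the established measure for this task, and they have registered the difference.

The usual reading stands. Exposure increases impulsive action on the five-choice task, and the premature-poke rate should be reported with its effect size.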